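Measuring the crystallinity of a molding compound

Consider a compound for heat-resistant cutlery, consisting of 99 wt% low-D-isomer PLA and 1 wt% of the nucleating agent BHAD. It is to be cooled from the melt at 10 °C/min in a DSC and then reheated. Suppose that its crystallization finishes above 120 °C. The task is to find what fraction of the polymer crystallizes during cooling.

Choose the α melting enthalpy. The ordinary temperature rule assigns PLA crystals grown above about 120 °C to α and those grown below about 100 °C to the less ordered α′. All the growth in this compound falls within the α range.

That rule fails for low-D-isomer PLA containing about 15 wt% PEG 1000. Cooled at 10 °C/min, such a blend forms α even though it peaks below 100 °C and shows an exotherm before melting on reheating. Reading those features as α′ makes its cooling crystallinity roughly 30% too large in relative terms, which is why it calls for diffraction and separate assignments for the two scans. The cutlery compound contains no plasticizer and has no low-temperature peak to misread, so the routine calculation applies.

1. Weigh the specimen and multiply by 0.99 to obtain the mass of PLA.

2. Melt it completely and record the cooling scan. Subtract an empty-pan run made with the same program to remove instrumental curvature.

3. Fit a baseline to the melt region, above the onset of crystallization, and extend it down through the peak.

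4. Select a temperature T (°C) just below the end of the peak. Integrate the difference between signal and baseline from the melt to T. If heat flow is plotted against temperature, divide the area by the cooling rate in consistent units to obtain joules.

5. Divide this heat by the PLA mass.

6. Evaluate Δhα = 45.7 + 0.74T − 0.0011T² J/g at the same T. At 120 °C, for example, it is about 119 J/g. The temperature matters because a crystal releases less heat when it forms well below its melting point.

7. Divide the heat per gram by Δhα and multiply by 100.

Report that percentage as the α crystallinity formed on cooling, together with the cooling rate and integration limit.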